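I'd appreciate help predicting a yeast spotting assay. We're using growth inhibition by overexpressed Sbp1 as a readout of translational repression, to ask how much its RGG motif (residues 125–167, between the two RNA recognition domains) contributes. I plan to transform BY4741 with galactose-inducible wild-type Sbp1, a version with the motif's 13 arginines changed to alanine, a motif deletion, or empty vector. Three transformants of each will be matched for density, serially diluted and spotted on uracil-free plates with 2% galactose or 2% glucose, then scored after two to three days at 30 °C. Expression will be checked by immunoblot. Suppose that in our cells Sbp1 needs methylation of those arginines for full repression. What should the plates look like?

A misleading result here would be mutants that grow well for a reason unrelated to methylation, despite even growth on glucose and comparable immunoblot bands. One thing those controls cannot see is folding, since a damaged protein can still accumulate.

For misfolding to explain the result, the changes would have to disrupt one or both RNA recognition domains. However, RGG regions are glycine-rich, flexible and largely disordered, and this one lies between domains expected to fold independently. Alanine substitution preserves the linker's length and leaves both domain cores untouched. Deletion could constrain their spacing, but similar behaviour of the two mutants would argue against that explanation. Gross structural damage is therefore unlikely.

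The controls also cannot separate loss of methylation from loss of arginine itself. Removing 13 positive charges could appreciably weaken binding to RNA or partners such as eIF4G. Under the stated assumption, that would most likely push growth in the same direction, so the prediction holds. It means that the plates measure the motif's overall contribution, which is the stated aim, without independently proving a role for methylation.

On glucose, all four strains should grow about equally through the dilution series because the constructs are repressed. On galactose, the empty vector should grow best, although more slowly than on glucose, and wild-type Sbp1 should grow worst, with smaller colonies and spots fading earlier in the series. Both the alanine mutant and the deletion should grow better than wild type and probably resemble each other. Since methylation is needed for full repression and both RNA recognition domains remain, partial rescue is the likeliest outcome, with growth between wild type and empty vector, approaching the latter if little activity remains. With comparable expression, that pattern supports a contribution of the RGG motif to Sbp1-mediated growth inhibition.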